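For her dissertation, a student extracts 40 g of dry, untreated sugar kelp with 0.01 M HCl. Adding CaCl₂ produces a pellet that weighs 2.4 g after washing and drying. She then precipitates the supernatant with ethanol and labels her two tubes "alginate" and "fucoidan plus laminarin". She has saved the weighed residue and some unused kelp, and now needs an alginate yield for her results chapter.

1. What would a quick answer of 6% get wrong?

It counts the entire pellet as alginate. Acid this weak liberates little alginate, and calcium also brings down other material. Fucose may outweigh mannuronic acid, and 6% could be several times too high, even ten times. Those magnitudes have limited support and cannot serve as correction factors.

2. How should she obtain the yield?

She should hydrolyse a portion in 72% sulfuric acid at 30 °C, then 4% at 121 °C, for an hour each, with known alginate alongside to establish recovery. Anion-exchange chromatography gives the sugars. If U is the recovery-corrected mass fraction of mannuronic plus guluronic acid, the percentage yield is 100 × 2.4 × 0.907 × U ÷ 40. Until then, she has 6% calcium-precipitated solids of unknown alginate content.

3. Can she trust her second label?

She cannot yet, because alginate sometimes stays dissolved until ethanol is added. She should analyse that tube and name it accordingly. Analysing kelp and residue also lets her check that the tubes together hold no more grams of any sugar than the kelp lost.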